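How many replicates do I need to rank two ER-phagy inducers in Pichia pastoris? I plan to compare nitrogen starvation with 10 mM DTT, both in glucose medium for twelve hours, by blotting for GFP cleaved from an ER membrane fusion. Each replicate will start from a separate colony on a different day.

Best answer: Separate colonies and days dispose of the usual complaint, pseudoreplication.

However, your treatments could affect the machinery producing the signal, an error that every replicate would repeat. Prostate cancer cells given anti-androgens can seem more numerous in a viability assay, apparently because each converts more dye.

Your converters are vacuolar proteases. DTT can inhibit these in baker's yeast, so suspect an underestimate in Pichia, possibly enough to flip your ranking.

Base your sample size on a pilot that needs no cleavage. Image GFP with a vacuole lumen marker at twelve hours, calculate the background-corrected vacuolar share of cellular fluorescence, and subtract the untreated share. This measure is pH-sensitive and unvalidated, but high delivery with little cleavage would implicate digestion. Avoid autophagosome counts, because DTT-driven uptake bypasses autophagosomes in baker's yeast. Then use the between-culture variation in delivery for your power calculation.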